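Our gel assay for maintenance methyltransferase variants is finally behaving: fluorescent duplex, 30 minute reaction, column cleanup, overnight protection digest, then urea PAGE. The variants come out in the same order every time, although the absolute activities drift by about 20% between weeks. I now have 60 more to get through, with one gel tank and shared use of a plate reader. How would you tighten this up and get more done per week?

I'd keep the gel assay, because a reproducible ranking with 20% weekly drift is good enough, and 60 variants could be finished before a new assay is validated. Put wild type on every gel and report activity relative to it. Single-use aliquots of reference enzyme and SAM, plus one batch of annealed duplex, should reduce the drift.

The digest may also contribute, because uncut hemimethylated substrate looks like product. Eco72I can leave roughly half intact overnight, depending on dose, and other enzymes need their own check. Fix the units per pmol and digest time. Provided the fully methylated control stays intact, calculate the fraction converted as 1 - C/h, where C and h are the fractions cut in the sample and no-methyltransferase control.

Run reactions in a PCR plate with a multichannel pipette, keeping wild type at about 20 to 30% conversion so that differences aren't compressed. The best saving is replacing the columns with heat inactivation and dilution into restriction buffer. Test that once with strong, middling and weak variants, comparing one-hour, three-hour and overnight digests. Only shorten the digest if the no-methyltransferase control cuts as far as it does overnight. Overnight digestion costs little anyway if you run yesterday's samples while preparing today's.

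A 15-well gel holds 12 variants plus wild type, no-methyltransferase and fully methylated controls. Independent duplicates therefore take ten gels, or about a week at two daily. Save time courses for interesting variants and close calls, and use the plate reader to check protein concentrations.

If hundreds more are coming, develop a fluorophore and quencher version of your duplex and read the digest as a plate endpoint, which needs only minutes on the shared reader. Validate it against your already ranked variants.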